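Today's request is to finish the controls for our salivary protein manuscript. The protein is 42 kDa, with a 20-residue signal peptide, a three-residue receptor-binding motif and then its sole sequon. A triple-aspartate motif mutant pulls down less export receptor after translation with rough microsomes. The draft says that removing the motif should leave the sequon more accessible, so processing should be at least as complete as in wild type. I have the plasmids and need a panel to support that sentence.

That sentence assumes the receptor gets in the way of glycosylation. Yet wild type can be glycosylated at position four even with a motif that binds its receptor during translation. It is the mutant I should worry about. Three acidic residues ahead of the asparagine can stop glycan addition with the sequon intact and the signal peptide properly removed. Poor recognition by oligosaccharyltransferase might explain this, but that is untested. Other labs' findings are mixed and some acidic mutants are glycosylated, so I have to find out for ours.

Cloning comes first. I want an acceptor-to-glutamine standard, a double mutant with that change plus the aspartates, and a glutamine construct that cannot be cleaved.

Next I will translate those with the original pair and split the reactions for incubation with or without proteinase K. Our signal peptide contributes about 20 × 0.11 = 2.2 kDa, so stray precursor could look just like glycosylated product and falsely reassure me. I will score protected material only.

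The lanes must be adjacent, and I will keep the gel running until the 17 kDa marker is gone. Glycan loss with normal cleavage would put the aspartate mutant, double mutant and glutamine standard together, 2–3 kDa under wild type. A retained glycan would lift the aspartate mutant over the double mutant. A mismatch between the double mutant and glutamine standard would send me to the uncleavable lane to judge whether cleavage or charge is responsible.

Endo H provides the second test. It should lower wild type, and it will lower the mutant only if a glycan is there.

If ours has none, the pull-down needs repeating as glutamine standard against double mutant, once I know that the standard binds and is secreted. Until then I cannot assign the weaker binding to the motif alone.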